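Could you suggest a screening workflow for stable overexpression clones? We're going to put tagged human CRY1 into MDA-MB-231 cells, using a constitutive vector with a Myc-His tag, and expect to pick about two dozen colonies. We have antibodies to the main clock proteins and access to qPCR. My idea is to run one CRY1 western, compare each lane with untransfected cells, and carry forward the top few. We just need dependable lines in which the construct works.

Total CRY1 protein and CRY1 activity need not rise together. A stable line of this kind can have less protein than its parent while its CRY1 mRNA is more than ten times higher and its targets are repressed. Taking only the darkest lanes would lose it.

Make empty-vector clones in parallel, and grow everything in the same format. Load equal protein, probe for CRY1 and normalize to actin. Look for the tagged form just above the endogenous band, which you should expect to weaken, and quantify each band and the total. As a first pass, carry forward anything with a tagged band.

Now measure DBP mRNA in several independent clones of each kind. This direct target should go down. Less PER1 and PER2 and more BMAL1 on blots support that reading.

Let the comparison set your rule. Should only protein-rich clones lower DBP, select on abundance. Should the controls scatter as widely as the transgenic clones, try pools or inducible expression. Should DBP drop reproducibly without added protein, keep the most dependable repressors whatever their totals.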